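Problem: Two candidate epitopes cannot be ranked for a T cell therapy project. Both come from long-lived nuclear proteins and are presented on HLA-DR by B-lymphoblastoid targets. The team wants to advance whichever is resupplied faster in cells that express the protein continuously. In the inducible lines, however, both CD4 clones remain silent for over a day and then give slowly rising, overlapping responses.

Likely cause: Slow protein accumulation after induction can mask differences in resupply.

Remedy: Clear the epitopes from established presenters and time their return. Class II can be stripped too: give PBS-washed cells 20 minutes on ice in pH 3.1 buffer (0.131 M citric acid, 0.066 M Na2HPO4). Neutralise, wash and return them to culture, fixing aliquots from time zero over hours and days. Rank by recovery of non-saturating responses relative to unstripped cells, subtracting antigen-negative background from both. Success is not guaranteed, so verify initial loss, survival and peptide responsiveness for each epitope.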